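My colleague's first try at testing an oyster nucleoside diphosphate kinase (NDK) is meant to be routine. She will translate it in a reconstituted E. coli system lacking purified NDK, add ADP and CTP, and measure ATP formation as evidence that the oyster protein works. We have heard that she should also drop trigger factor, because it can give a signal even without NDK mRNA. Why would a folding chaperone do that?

The likely cause is host NDK carried through purification, since traces turn over substantial substrate. Adenylate kinase, which makes ATP from ADP alone, is another candidate. Trigger factor preparations can carry high NDK-like activity that stringent repurification does not reduce, and why it persists is unsettled. This is known from one laboratory's material, so treat hers as a possible carrier.

Her plan could credit that background to the oyster protein. She should omit trigger factor, which peptide synthesis does not need, repurify the other proteins, wash the ribosomes, and score CTP-dependent ATP formation above a no-mRNA reaction.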